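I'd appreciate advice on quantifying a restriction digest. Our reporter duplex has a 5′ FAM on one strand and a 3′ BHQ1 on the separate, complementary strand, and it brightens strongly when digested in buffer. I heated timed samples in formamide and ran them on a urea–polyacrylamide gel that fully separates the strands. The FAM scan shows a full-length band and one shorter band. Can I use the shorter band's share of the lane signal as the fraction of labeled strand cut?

Band fluorescence reports molar proportions when the species being compared are equally bright per molecule. That becomes a concern when FAM and BHQ1 are attached to the same intact strand. Such a probe can lose most, though not all, of its quenching in a denaturing gel, so it needs a brightness factor measured there.

Your BHQ1 is on the other strand and leaves when the duplex is denatured. Both visible bands therefore contain FAM without a quencher, and your proposed calculation applies.

Use an unsaturated scan taken before staining, and identify the full-length position with an undigested sample. Subtract local background from the full-length signal, S, and the shorter band's signal, P. Then calculate P/(P + S) at each time. Check that the summed signal is approximately level wherever you loaded equal amounts.

The brightening you see in buffer does not enter this calculation. Plot the fractions as they are, and describe them as cleavage of the FAM-labeled strand.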